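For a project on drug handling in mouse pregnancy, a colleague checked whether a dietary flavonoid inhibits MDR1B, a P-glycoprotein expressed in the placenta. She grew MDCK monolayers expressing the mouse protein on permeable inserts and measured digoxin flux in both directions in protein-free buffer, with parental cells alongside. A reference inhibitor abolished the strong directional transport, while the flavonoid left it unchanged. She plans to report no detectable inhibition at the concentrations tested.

Her conclusion stands. An unchanged digoxin result would be doubtful if it came from fetal sampling in mice, because the drug seems to sidestep P-gp through gap junctions joining the placenta's two syncytial layers. There she would need paclitaxel and binding measurements. Her inserts carry just one cell layer, so that route does not exist, and the reference inhibitor shows that the assay responds.

She should divide basolateral-to-apical permeability by apical-to-basolateral permeability as usual, present these efflux ratios beside the parental values, and report no detectable inhibition of digoxin transport.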